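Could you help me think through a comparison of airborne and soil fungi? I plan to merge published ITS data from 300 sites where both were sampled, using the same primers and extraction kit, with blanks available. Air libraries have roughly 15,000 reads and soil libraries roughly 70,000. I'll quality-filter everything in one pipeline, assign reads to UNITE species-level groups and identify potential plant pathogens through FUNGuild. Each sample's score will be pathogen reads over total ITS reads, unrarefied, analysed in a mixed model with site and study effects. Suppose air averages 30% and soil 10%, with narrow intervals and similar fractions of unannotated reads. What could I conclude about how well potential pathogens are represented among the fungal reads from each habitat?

My first thought is the nearly fivefold difference in depth. It would matter for counting species, because deeper libraries find more rare ones. But this score is a proportion, and randomly discarding reads leaves its expected value unchanged. At 15,000 reads, the counting error on 30% is roughly 0.4 percentage points, against a gap of 20. Rare pathogens missed in one library are already accounted for in that error, so rarefying would only lose precision.

Next I ask what else differs between air and soil despite the shared methods. Air usually yields less DNA, so the same reagent contamination would take a larger share of its reads and wouldn't cancel. To lift 10% to 30%, though, contaminants would have to supply over a fifth of air reads even if every one were classed as a pathogen. That is unlikely across 300 sites, and it should be obvious in the blanks.

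I also wouldn't assume that annotation errors cancel, since soil could hold more poorly known fungi that swell the denominator without being scored. Here, however, the unannotated fractions are similar. Closing the gap would require hidden pathogens to make up an extra fifth of all soil reads, which I have no good reason to expect. Differences in ITS copy number and extraction efficiency between taxa would matter for converting reads to cells, but the question is about reads.

I would conclude that potential plant pathogens, as FUNGuild classifies them, are about three times as well represented among fungal reads from air as from soil at these sites, and that the unrarefied analysis supports this. That fits the abundant airborne spores of leaf-associated genera such as Cladosporium and Alternaria. I would report it as relative read abundance, which doesn't measure absolute pathogen load or disease risk.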